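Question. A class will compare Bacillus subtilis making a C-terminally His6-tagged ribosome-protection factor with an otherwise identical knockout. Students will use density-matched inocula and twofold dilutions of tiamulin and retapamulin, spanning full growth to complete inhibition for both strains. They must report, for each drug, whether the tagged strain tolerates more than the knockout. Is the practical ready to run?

Model answer. Unequal inocula commonly distort susceptibility tests, but these are matched. A subtler issue is that the protein carries an extension, which could alter its interactions and hence the gap between strains. In fission yeast, a tag on a wall-building enzyme makes a division mutant look milder than it is.

Here the tag can reduce retapamulin resistance about eightfold without affecting tiamulin resistance. That would mislead anyone estimating native protection, or borrowing doses from the untagged parent.

These students do neither. Their question concerns the tagged strain itself, which they test directly on each drug over a range that captures both endpoints. Even with its impairment, it should tolerate roughly a hundred times more retapamulin than the knockout. The tag narrows the margin without changing the answer, so the practical can run as planned.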